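A frog egg extract assay is meant to tell us how much of a protein can be destroyed. But the cell lysate used to make that protein can add phosphates to it. Given this head start, more molecules reach a heavily phosphorylated, protected state, and the degradable fraction reads low.

Now take a chemist linking two amino esters by heating with excess base. The base probably also removes and returns protons at the stereocentres, so pure ingredients yield mixed isomers. In both cases, preparation alters the molecule beyond what was ordered.

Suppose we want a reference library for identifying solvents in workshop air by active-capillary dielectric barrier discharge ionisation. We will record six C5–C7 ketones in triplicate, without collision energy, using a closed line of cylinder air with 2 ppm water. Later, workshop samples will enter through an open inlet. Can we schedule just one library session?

Notice that our references pass through a reactive step under conditions of their own. Whatever extra changes it makes will be filed as properties of the compound. The dry discharge corresponds to the lysate or hot base, and fragments to the altered products. Our library would lack the intact ions that workshop air usually gives, so we would miss solvents that are present.

In very dry air, proton transfer continues to outweigh NO⁺ addition, but comes from m/z 29, probably N₂H⁺. Small ketones break up almost entirely, as though we had applied collision energy.

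So schedule a humid session. Send three quarters of the flow through pure water, allow at least eight minutes, and record the protonated molecules and hydrates. If you also want dry fragments for distinguishing isomers, book a second session and keep those references separate.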